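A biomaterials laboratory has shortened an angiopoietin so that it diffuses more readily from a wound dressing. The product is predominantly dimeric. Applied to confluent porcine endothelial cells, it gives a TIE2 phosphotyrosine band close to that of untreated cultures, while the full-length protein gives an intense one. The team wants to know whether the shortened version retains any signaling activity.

Start from what the band adds together. Let its baseline intensity be B, with a fraction f coming from the junctional receptors that a weak ligand can stimulate. If their signal rises k-fold while the remainder stays constant, the treated intensity is B(1 − f) + Bfk. Dividing by B gives a fold change of 1 + f(k − 1).

Suppose f is 0.05 and k is 5. A fivefold local response then reads as 1.2-fold, easily lost in blot variation. Loading more lysate leaves f unchanged.

It follows that we must raise f by measuring only junctions, which requires imaging intact, confluent cells. Junctional phosphorylation also scales with the amount of receptor present, so the quantity needed is R = (phospho-TIE2 − background)/(total TIE2 − background).

To obtain R, stimulate for one hour, including vehicle and full-length controls, then fix and co-stain. Using matched, unsaturated images, delineate several hundred junctions per condition independently of phospho staining. A reproducible excess over vehicle in at least three independent experiments indicates retained activity.

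Dilution is a plausible but unproven explanation, and imaging support comes from TIE2-overexpressing human cells. Validate the porcine staining by knockdown.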